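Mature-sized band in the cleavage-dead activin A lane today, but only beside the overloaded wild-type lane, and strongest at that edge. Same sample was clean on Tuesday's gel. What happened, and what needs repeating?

Almost certainly some wild-type sample spilled or leaked into the neighbouring well. A band that is strongest at the edge facing an overloaded lane is typical of carryover, and the clean result on Tuesday supports that. Real cleavage, or contamination of the tube, would give a band running evenly across the lane.

Only the gel needs repeating, using the samples you already have. Load a quarter to a fifth as much wild type, keep the mutant loading the same, and put a lane of plain sample buffer between them. Fill the wells no more than about two-thirds, use a fresh tip for each, load the wild type last and start the run promptly. Check that the well dividers are intact after pulling the comb, since a torn one gives the same pattern. Keep the reducing conditions as they were on Tuesday, and expose for at least as long as today so that a clean lane is convincing.

If the mutant lane is clean, you're done, and that is the gel to use for a figure. Keep today's image in your records with a note about the spillover, but don't quantify that lane. If you need to show how little processing the mutant undergoes, include a few dilutions of wild type on the rerun, which gives you a detection limit without overloading anything.

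In the unlikely event that the band persists across the full width of a well-separated lane, run an untouched aliquot of the original sample beside the tube you used today. A band in today's tube alone means that it picked up wild type or degraded during handling, and you can discard it. Only if both show it would I collect fresh material and recheck the plasmid.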